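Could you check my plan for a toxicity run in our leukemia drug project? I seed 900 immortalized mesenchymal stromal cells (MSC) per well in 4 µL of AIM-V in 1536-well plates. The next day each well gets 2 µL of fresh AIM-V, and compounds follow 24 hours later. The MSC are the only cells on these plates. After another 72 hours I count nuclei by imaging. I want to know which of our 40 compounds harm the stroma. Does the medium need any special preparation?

No, fresh AIM-V is fine here. Medium becomes a concern when primary leukemia cells are added to stroma in fresh serum-free medium, because the layer can then detach and form uncountable clumps. In that setting, you would suspend the leukemia cells in medium conditioned on MSC for three days. Your wells contain only MSC, and stroma alone stays intact, so that step is unnecessary. Go ahead as planned, divide each treated count by the mean vehicle count on its plate, and fit dose-response curves. Read a reproducible, dose-dependent loss as a compound effect.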